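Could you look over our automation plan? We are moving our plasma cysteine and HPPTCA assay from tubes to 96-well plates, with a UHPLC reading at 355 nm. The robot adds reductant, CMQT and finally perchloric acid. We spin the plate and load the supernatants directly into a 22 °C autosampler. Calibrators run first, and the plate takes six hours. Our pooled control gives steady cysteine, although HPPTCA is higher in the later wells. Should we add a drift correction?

Rising values like these appear when labelling continues in the autosampler. Residual CMQT tags HPPTCA slowly after acidification, whereas cysteine has already finished reacting. Your calibrators therefore run underdeveloped and inflate the later results.

Instead of fitting a correction, seal the acidified plate, calibrators included, and keep it at room temperature for five hours before spinning and loading. Avoid cooling it during that wait. The response should then hold for at least two days. Verify the plateau in your format by sampling one control every hour and once the next morning.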